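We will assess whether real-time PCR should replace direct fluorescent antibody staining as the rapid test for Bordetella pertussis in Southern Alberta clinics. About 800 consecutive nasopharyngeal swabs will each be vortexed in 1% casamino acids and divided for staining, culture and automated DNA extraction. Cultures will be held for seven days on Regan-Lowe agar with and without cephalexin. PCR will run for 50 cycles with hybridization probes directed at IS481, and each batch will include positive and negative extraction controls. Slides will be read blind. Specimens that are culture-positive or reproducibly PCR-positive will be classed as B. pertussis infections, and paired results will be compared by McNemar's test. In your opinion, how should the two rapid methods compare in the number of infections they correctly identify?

IS481 is not exclusive to B. pertussis. It also occurs in B. holmesii, so a specimen containing that species could be reproducibly PCR-positive and be counted as pertussis. This would favour PCR, and the question is by how much.

To erase the expected advantage, B. holmesii would have to account for most of the specimens detected by PCR alone. Although it has contributed appreciably to occasional outbreaks, it is usually absent or a small minority among IS481-positive respiratory specimens, and nothing described suggests otherwise here. The expected gap between methods is much larger. If, for illustration, PCR found 80 positives and staining found 20 of them, reassigning even a tenth of the PCR positives would leave about 72 against 20. The cross-reaction should not change the comparison.

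That gap follows from how the tests work. Staining requires enough intact organisms on a slide to be recognised by eye, and it commonly misses half or more even of culture-positive cases. PCR amplifies a target present at roughly 50 to 250 copies per cell and can detect a few organisms, living or dead. It will therefore find many patients sampled late or after antibiotics, whom both staining and culture miss. The extraction controls and requirement for reproducibility support these additional positives, and dividing one suspension gives each method comparable material.

McNemar's test suits the paired design, and the discordant pairs should overwhelmingly be PCR-positive and stain-negative. Since PCR contributes to the case definition, present the result as comparative yield, alongside each method's sensitivity among culture-positive specimens.

I expect PCR to identify nearly all culture-positive infections and substantially more infections overall than staining, plausibly several times as many. That outcome would support adopting it as the rapid test.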